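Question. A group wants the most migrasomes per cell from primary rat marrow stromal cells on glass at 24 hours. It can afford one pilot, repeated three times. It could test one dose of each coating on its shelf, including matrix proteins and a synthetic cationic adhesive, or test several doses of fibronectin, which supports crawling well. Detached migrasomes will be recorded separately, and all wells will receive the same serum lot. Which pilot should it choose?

Model answer. Serum variation might seem a threat to either comparison, but a single lot removes differences between batches.

The real distinction is that one design commits in advance to an account of how the product is made. Fine adjustment within that account is efficient if the account is complete. If it leaves out a source, no amount of adjustment will uncover a different condition that favours that source.

The fibronectin series assumes that migrasomes come from crawling. Should rat cells also make them as their edges shrink back, the series could identify a best dose of an inferior coating, and the group would believe the yield optimised.

There are grounds for suspecting this. Primary human marrow stromal cells form migrasomes while stationary, and at 24 hours they have more per cell on the cationic polymer poly-L-lysine than on fibronectin, laminins or collagen IV. This probably reflects stronger fibre anchoring. It is a particular finding about human cells, which the rat pilot must test.

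The group should choose the mixed panel, making sure that it includes poly-L-lysine and fibronectin, each at 5 µg/cm². It should survey the entire circumference of over 50 cells per coating in each repeat, compare median attached counts, and accept a winner if the order holds all three times.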